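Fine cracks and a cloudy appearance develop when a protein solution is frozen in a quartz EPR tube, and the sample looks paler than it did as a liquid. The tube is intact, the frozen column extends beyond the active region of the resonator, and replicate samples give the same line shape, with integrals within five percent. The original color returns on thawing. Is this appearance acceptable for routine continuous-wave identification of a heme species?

Yes, that appearance is normal and the sample is fine for routine continuous-wave identification. Ice crystals and fine cracks scatter light, which makes the frozen solution look cloudy and pale. The return of the color on thawing is reassuring, and matching line shapes with integrals within five percent represent good reproducibility for frozen samples. Since the column extends beyond the active region, small differences in fill height will not matter either.

Carry on with the same preparation, keeping the freezing method and tube position consistent. Freeze from the bottom upward so that the expanding ice has somewhere to go, and wipe frost off the tube before inserting it. When thawing, warm from the top downward with the opening pointed away from you, since trapped liquid nitrogen can eject the cap or burst the tube.

A clear glass becomes worthwhile if you later need pulsed measurements or find that broadening obscures hyperfine structure. In that case, try 20 to 30 percent glycerol to limit protein crowding, or around 50 percent for a true glass, and compare the spectrum with your present one because glycerol can perturb some heme sites.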